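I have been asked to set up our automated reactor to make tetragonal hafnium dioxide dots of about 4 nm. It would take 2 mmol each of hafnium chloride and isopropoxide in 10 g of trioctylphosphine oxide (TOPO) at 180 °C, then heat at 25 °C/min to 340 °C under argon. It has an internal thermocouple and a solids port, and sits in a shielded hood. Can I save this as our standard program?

The precursors would still pass through a warm-up, lasting about six minutes. In a flask of TOPO ramped at 5 °C/min they form monoclinic rods, whereas addition at 340 °C gives roughly 4 nm dots, tetragonal according to diffraction. If my faster ramp behaves like the slow one, I would be automating the wrong product.

I'll run the program once, then repeat with the premixed powder added through the port at 340 °C, under argon counterflow with vigorous stirring. Both runs get the same reagents, a two-hour hold and a temperature log. I'll judge phase by powder X-ray diffraction and keep microscopy at low dose, since high-resolution imaging can turn the dots monoclinic.

My labmate asks, "Will adding it hot definitely do the trick in this machine?"

No, it isn't guaranteed here, and the fast ramp might even suffice. If both runs give monoclinic rods, I'll check TOPO quality and look for a temperature dip on addition, then try 390 °C if the reactor is rated for it. If both give dots without monoclinic peaks, I'll save the ramp. If only hot addition does, that becomes our program.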